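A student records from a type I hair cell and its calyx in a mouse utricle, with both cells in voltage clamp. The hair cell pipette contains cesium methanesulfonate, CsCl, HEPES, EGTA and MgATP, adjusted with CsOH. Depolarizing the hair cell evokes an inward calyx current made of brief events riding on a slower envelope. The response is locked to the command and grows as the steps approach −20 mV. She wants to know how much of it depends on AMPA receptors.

**1. What would most people try first?**

They would apply an AMPA receptor antagonist such as NBQX and compare the evoked charge before and after. That is the right experiment here.

**2. When can such a response come from the electrode, and does that apply?**

If a K+-filled hair cell pipette loses its seal, positive commands can drive K+ onto the calyx. The resulting current is graded, has fast and slow parts, and survives glutamate antagonists, so it resembles nonquantal transmission. Missing presynaptic membrane transients and voltage-gated currents expose it. Her solution, however, is cesium-based and contains no potassium. This pipette has no K+ to eject, so she needs no special controls for that artifact.

**3. How should she proceed?**

She should keep her ordinary criteria for seal quality and series resistance, and repeat identical steps in control solution, NBQX and washout. After subtracting the baseline, she integrates the calyx current over a fixed window to obtain the charge Q. The AMPA-dependent fraction is 1 − Q(NBQX)/Q(control). Recovery on washout helps distinguish block from rundown.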